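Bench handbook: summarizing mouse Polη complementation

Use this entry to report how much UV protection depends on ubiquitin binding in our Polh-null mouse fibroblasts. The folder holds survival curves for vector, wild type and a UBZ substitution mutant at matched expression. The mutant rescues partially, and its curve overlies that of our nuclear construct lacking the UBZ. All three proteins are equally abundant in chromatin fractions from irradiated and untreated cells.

1. Accept the substitution mutant as the readout. Such mutants can exaggerate the need for binding when they are depleted from chromatin and rescue worse than a protein without the domain. Here the two designs agree and chromatin levels are normal.
2. Read off each dose giving 37% survival, to put the curves on one scale.
3. Compute (wild type − mutant)/(wild type − vector), which expresses the defect as a share of full rescue.
4. Report that share with its replicate variation and assay conditions, because its size can depend on the assay.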